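Agreement among tests is worth little when a single fault could produce all of it.

A yeast mutant may burst unless osmotically supported, succumb to a wall-targeting drug, and signal wall stress constantly. These signs suggest a weak wall, but all report stress. Retained glycerol can cause every one, probably by raising the pressure inside a reinforced wall.

Likewise, a fluorescent reporter may be validated with an antibody to the protein it replaces. If it retains a fragment that the antibody binds, both signals come from one molecule and must coincide. In each case, the confirmation was never free to disagree.

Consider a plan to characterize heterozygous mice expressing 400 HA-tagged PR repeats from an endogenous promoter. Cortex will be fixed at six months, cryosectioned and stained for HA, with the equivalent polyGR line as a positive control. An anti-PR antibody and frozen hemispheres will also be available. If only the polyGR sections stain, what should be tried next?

The obvious move, switching antibodies, keeps the vulnerable step in place. As the yeast signs all pass through wall stress, both stains pass through epitope detection in fixed tissue. A second blank would make a failed knock-in seem certain while adding little evidence. The reporter can be checked against an independent marker, but no other stain is known to settle this problem.

Long polyPR at endogenous expression can be present and yet defeat both antibodies. Neither good polyGR staining nor the nuclear staining of short, overexpressed polyPR excludes this. Turn to the frozen hemispheres. Quantify transcript with one primer spanning an upstream exon junction and one in the shared tag. Homogenize in RIPA buffer with 2% SDS, sonicate, spin at 13,000g for 20 minutes at room temperature, and assay the supernatant by polyPR sandwich immunoassay against wild type. If that too is negative, check assay sensitivity and repeat integrity.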